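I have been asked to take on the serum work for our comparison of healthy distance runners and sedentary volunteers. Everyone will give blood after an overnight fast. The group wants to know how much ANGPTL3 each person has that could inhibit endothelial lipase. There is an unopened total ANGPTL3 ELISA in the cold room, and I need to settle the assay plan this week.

That ELISA would overcount. Unlike culture medium, where trimer dominates, healthy serum has full-length monomer as its main form, and monomer probably can't inhibit the lipase.

I need a sandwich that demands two copies of one epitope, so I'll capture with biotinylated 1G12 and detect with ruthenium-labelled 1G12, against verified trimer. If I have to change clones, I'll first size-fractionate serum spiked separately with wild-type trimer and L124A monomer. Both must raise the total, but only wild type should clearly raise the same-antibody signal. ANGPTL3/8 also inhibits, so I'll order a separate assay and report both.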